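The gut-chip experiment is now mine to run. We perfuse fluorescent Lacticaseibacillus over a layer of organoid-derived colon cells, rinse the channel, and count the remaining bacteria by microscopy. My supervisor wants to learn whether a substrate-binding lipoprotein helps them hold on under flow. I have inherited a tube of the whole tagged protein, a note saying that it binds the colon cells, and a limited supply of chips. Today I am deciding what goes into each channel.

The default would be to perfuse the protein with the bacteria and expect fewer to stay, but it might coat them and glue them to the epithelium. In static wells, that can lift adhesion by an order of magnitude. I don't know its size under flow, but my microscope would count those bacteria just the same, and I could dismiss a true adhesin.

The note covers only host binding. Before spending chips, I'll check intact bacteria by cytometry against antibody alone. If they take up the protein on their surface, I'll trim its N-terminal region, using a predicted structure to preserve the substrate-binding domain. I will accept that fragment only if it still binds colon cells and leaves bacteria at background.

Then I'll need matched channels for the fragment, the whole protein and an irrelevant protein, all at the same flow rate. I'll start at 0.1–10 µg/ml with bacteria for an hour, and raise the dose if the fragment isn't saturating. R will be bacteria per cell relative to the irrelevant-protein channel.

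If the whole protein puts R above one and the fragment puts it below, I'll have evidence for both bridging and a role in attachment, though paralogs could share the blocked sites.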